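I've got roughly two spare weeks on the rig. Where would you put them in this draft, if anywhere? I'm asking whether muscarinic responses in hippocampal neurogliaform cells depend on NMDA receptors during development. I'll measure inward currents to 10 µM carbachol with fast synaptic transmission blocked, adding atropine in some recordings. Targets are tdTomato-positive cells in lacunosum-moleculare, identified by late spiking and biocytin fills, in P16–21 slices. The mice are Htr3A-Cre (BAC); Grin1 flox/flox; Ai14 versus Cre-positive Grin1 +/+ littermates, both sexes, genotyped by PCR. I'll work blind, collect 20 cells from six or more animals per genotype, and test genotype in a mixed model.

The red fluorescence reports recombination at Ai14, while the comparison depends on removing two copies of Grin1 and then losing the receptor protein already made. Ai14 recombines very readily, so a BAC driver with weak or late expression can label a cell that still has NMDA receptors. PCR genotyping establishes which alleles the animal inherited, and cannot settle that.

If carbachol currents came out smaller in the mutants, what else could be responsible? Effects of the BAC insertion or Cre itself are matched by the Cre-positive littermates. Blinding limits selection bias, and the mixed model handles clustering provided animal is a random effect. Synaptic blockers remove much of the network contribution, and atropine tests for a nicotinic component. Late spiking and fills guard against comparing different cell types. Smaller mutant cells could carry smaller currents, but capacitance and morphology will come from the planned recordings, so that costs no rig time.

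If the genotypes looked identical, I would want to conclude that muscarinic responses develop without NMDA receptors. Yet I would get exactly that result if many labelled cells had kept their receptors. Partial deletion would also dilute a real effect. I do not know that this driver fails in these cells, but nothing in the draft shows that it succeeds by P16, and extra carbachol recordings would leave the ambiguity untouched. With fast transmission blocked, the main experiment will not reveal it incidentally either.

So the two weeks should go to measuring functional NMDA receptor loss in tdTomato-positive, late-spiking cells, using about eight to ten cells from three animals per genotype near P16. I would record evoked AMPA currents at −70 mV, then isolate the APV-sensitive current at +40 mV, with inhibition blocked. If NMDA currents are clear in controls and essentially absent in mutants despite intact AMPA responses, I would run the draft unchanged, claiming loss by that age without assuming loss from birth. If a substantial share of mutant cells retain them, I would move to an earlier or more efficient driver before collecting the main dataset.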